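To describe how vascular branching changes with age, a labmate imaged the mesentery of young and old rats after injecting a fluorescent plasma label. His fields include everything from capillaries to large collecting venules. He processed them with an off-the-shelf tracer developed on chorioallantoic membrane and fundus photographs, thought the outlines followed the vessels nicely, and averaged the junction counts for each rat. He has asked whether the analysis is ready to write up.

It needs a close look at the collecting venules first. In fluorescent skinfold images, a tracer with this training can turn one wide vessel into an elaborate web and register a single fork several times. That adds little length and is easy to overlook, yet counts can reach roughly ten times a person's. The evidence is limited and may not carry over to mesentery, so each new image type needs its own check.

He should decide whether capillaries belong in the count and apply that rule to both methods. From each age group, he should crop the thickest venules and a patch of fine vessels. A single rater marks the junctions without seeing the software's version. He then enlarges the overlays, looking for exactly one line down each venule and one marker at each real fork. False internal junctions, repeats, traced debris and omissions get separate totals.

Dividing automated by manual counts will show whether the bias is similar at both ages. Otherwise, a difference in caliber could be reported as a difference in branching. If false junctions are plentiful or vary with age, he should count by hand or retrain.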